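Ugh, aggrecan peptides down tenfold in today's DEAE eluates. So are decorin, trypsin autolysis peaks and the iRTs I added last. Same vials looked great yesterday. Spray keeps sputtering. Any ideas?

This looks like an electrospray problem, most likely a fouled or partly blocked emitter. The iRTs went in after the prep and the same vials were fine yesterday, so your DEAE and digestion aren't to blame. Pause the queue, keep the vials capped and cold, and troubleshoot with a standard.

1. Check the emitter first. Look for crust, a chipped tip or a droplet that grows and spits. Replace it if you have a spare, restore the usual position, and watch the spray for ten minutes. Avoid turning the voltage well up to compensate, since that can cause discharge.

2. If it still sputters, look for air or a leak by overlaying today's pressure trace on yesterday's. Oscillating pressure suggests bubbles, so check solvent levels and purge the pumps. Low pressure with late iRTs suggests a leak, so remake the suspect fitting. High pressure means a blockage, which you can locate by depressurising and disconnecting components from the emitter backwards, with the voltage off.

3. With normal pressure and retention times, check the high-voltage contact and source gas. Clean and reseat the junction, and confirm that yesterday's source settings are loaded.

4. If the spray steadies but signal stays low, infuse calibrant. Weak calibrant points to a dirty inlet or transfer tube, which needs cleaning or swapping. Normal calibrant points back to the LC or autosampler, so check needle pickup and whether yesterday's injections left enough liquid in the vials.

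Once the standard is back to its usual intensity, reinject one of yesterday's vials. If that matches, rerun everything since the last good QC, because normalising to iRTs won't rescue data from an unstable spray. If none of this works, send the facility or engineer both days' pressure traces and standard runs.

Should a new emitter foul quickly, salt carried over from the DEAE elution may be responsible. Add a C18 cleanup or lengthen the trap wash to waste.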